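When does an experiment really begin? Predatory bugs offered only inferior prey eat far fewer if they have recently had richer food, probably because stored reserves tide them over. An earlier meal helps decide today's count.

Similarly, nematodes raised at 24°C rather than 20°C largely fail to make big stress granules in the gonad core when later heated, possibly through acclimation. In both animals, the outcome is partly settled before the test starts.

**Worked case**

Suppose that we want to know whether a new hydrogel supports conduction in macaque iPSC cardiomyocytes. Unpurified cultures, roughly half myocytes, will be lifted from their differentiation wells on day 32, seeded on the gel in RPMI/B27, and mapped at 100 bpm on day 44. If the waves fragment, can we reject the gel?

The plan attributes everything to the final surroundings, although the cells arrive already shaped by earlier ones. Their 32 days in the wells stand where the meal and the warm rearing stood. Unpurified human iPSC cardiomyocytes can become poor at rebuilding uniform sheets from about day 20, through no known mechanism. In macaque cells this is only a suspicion, but it means that a good gel might be discarded.

Age at dissociation must therefore be tested apart from age at recording. Replate one batch on days 14, 18 and 24, onto both gel and Matrigel, and map all on day 44. An age effect should disrupt the latest group even on Matrigel, whereas an unsuitable gel should fail even with young cells. Pending that result, seed the gel on days 12-18 and let the cells mature on it for at least 10 days before mapping.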